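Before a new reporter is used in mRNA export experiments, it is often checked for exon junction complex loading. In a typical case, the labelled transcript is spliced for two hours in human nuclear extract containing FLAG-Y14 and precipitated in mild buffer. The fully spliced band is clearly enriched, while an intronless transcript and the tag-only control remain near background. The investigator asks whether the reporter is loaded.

This result supports loading. Mild buffer overstates deposition when eIF4A3 is the bait and the RNA is still held in splicing complexes, and that situation calls for 1% Empigen BB to remove loosely recruited protein. Here the bait is Y14 and the species measured is finished mRNA, whose recovery reflects the assembled core even with gentle washing.

Keep the existing buffer. Calculate recovery of the spliced band as [(precipitate − tag-only)/input] × input fraction loaded, report it beside the intronless value, and proceed to the export experiments.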